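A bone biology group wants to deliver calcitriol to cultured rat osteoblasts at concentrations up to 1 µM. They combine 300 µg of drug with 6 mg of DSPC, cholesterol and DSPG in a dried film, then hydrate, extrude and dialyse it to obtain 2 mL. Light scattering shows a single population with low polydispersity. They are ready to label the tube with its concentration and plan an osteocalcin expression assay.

Remake the liposomes with DOPC in place of DSPC, and measure their calcitriol content before labelling the tube.

**Question 1. Why replace a preparation that looks good?**

With saturated DSPC and cholesterol, expect about 98% of the drug to be lost during processing. A label based on input would be about fifty times too high. Unsaturated DOPC keeps around 60%, although the particles have much the same size and zeta potential. Exchanging DSPG for cationic DPTAP will not restore loading. Tight packing of saturated chains is the likely explanation, but this is unproven.

**Question 2. Can either formulation supply the highest dose?**

Multiply the input in µg by 2.4 and by the retained fraction, then divide by the final volume in mL to obtain µM. This predicts about 7 µM with DSPC and 216 µM with DOPC.

To reach 1 µM, each millilitre of culture would need about 140 µL of the DSPC stock, bringing up to 420 µg of lipid. The DOPC stock would require under 5 µL and about 14 µg of lipid. If the group needs a rigid membrane, it must check that osteoblasts tolerate the larger addition, or lower the top dose.

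**Question 3. How should the actual doses be established?**

The estimates reflect one laboratory's conditions, so the group should verify each batch as follows.

1. Reserve samples before extrusion and after dialysis, recording the total volume at both stages.
2. Determine calcitriol and lipid in each by reversed-phase chromatography.
3. Calculate percentage recovery as 100 × (final concentration × final volume) / (initial concentration × initial volume).
4. Compare the two recoveries. Similar losses suggest lost vesicles, whereas a much greater drug loss indicates poor loading.
5. Label and dose by measured content, including free calcitriol and lipid-matched empty liposomes as controls.
6. Repeat the assay after storage, even if particle size is unchanged.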